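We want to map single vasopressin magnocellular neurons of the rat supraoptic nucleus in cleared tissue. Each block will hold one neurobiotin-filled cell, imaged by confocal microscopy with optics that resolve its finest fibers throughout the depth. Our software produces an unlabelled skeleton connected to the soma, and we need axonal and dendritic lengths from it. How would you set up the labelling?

Resolution at depth is what people usually question, but your optics cover that. I would pay more attention to the step that turns a shape into named parts. A labelling rule can contain an assumed count, and it will then return that count for every specimen, with a consistency easily mistaken for accuracy.

If you let the program select the best axon and default the rest to dendrite, any further axon's length moves into the wrong column. In the paraventricular nucleus, vasopressin magnocellular neurons can have several axon-like processes arising from the soma and proximal dendrites. That is known from limited material, and supraoptic cells may differ, so trace your first cells fully by hand to see whether extra origins occur.

Allow any number of axons, including ones that start on a dendrite, and label each process from its complete path. A course toward the pituitary, long travel without taper or an extensive arbor of thin beaded branches supports an axon-like label. Short beaded offshoots should stay unassigned. Confirm each origin in the raw optical sections.

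Also inspect the images beyond any skeleton that terminates at a myelinated tract. Label can reappear past such tracts in paraventricular fills, and a connected skeleton would omit that stretch. Flag such links as inferred, then export separate counts and lengths for independent axons, collaterals, dendrites and unassigned processes.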